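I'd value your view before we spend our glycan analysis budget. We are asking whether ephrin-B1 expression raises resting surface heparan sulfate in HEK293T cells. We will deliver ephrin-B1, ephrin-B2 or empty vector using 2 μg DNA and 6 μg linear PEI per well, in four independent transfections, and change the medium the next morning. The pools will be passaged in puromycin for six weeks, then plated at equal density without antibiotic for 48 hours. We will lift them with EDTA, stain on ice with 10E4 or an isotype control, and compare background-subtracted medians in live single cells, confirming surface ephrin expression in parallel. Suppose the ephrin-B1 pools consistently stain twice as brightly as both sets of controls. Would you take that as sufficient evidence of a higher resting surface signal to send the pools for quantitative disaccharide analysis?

PEI enters cells partly by binding heparan sulfate, so staining a day or two after transfection could reflect a surface disturbed by the delivery itself. Your cells, though, will have divided for six weeks, and surface heparan sulfate turns over in hours. Any preference for transfecting cells rich in it would apply to all three constructs. A few unusual clones could take over one pool during selection, but they would hardly favour ephrin-B1 in four independent transfections.

The state of the cells at harvest matters too, since you want a resting value. Equal plating and 48 hours without puromycin leave little room for differences in crowding or drug stress. EDTA spares the proteoglycan cores that trypsin would cut, staining on ice limits internalisation, and your gates exclude sticky dead cells and doublets. That last point counts here, because ephrins affect adhesion, and two cells stuck together would look twice as bright. The ephrin-B2 pools, with surface expression confirmed, also make a general effect of overproducing a membrane protein unlikely.

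Would twice the staining mean twice the heparan sulfate? It might not, because 10E4 recognises an epitope containing N-sulfated glucosamine, and its binding depends on sulfation and accessibility as well as amount. But you are claiming only a higher surface signal, and amount and composition are what the disaccharide analysis will measure. Demanding that you settle them first would mean answering the question before paying for the test. That analysis could show a smaller difference, particularly if it includes intracellular material, without making your staining wrong.

So yes, a consistent twofold increase over both controls would make me confident that the resting surface signal is higher, though I would remain open about its chemical basis. Run the experiment as designed and, if you get that result, send the pools.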